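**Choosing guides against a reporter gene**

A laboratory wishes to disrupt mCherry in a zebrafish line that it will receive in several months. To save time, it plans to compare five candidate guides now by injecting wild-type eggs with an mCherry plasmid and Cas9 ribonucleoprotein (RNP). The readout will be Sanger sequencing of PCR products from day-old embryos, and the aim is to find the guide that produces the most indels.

The DNA for this comparison should come from purified nuclei. Cas9 cutting and repair take place mainly there, whereas much of the plasmid probably sits intact in the cytoplasm. Ordinary embryo lysis mixes the two pools and can push real editing below detection. Washing the embryos cannot remove copies inside their cells.

Each egg receives 10 pg of plasmid in the cytoplasm, followed by a separate yolk injection of about 3 fmol of RNP, twice the amount used for ranking genomic guides. At 24 hours, 20 dechorionated, washed embryos are homogenized in cold buffer and pelleted at 10,000 × g. The pellet is resuspended and spun through 1 M sucrose in PBS at 5,000 × g, and this purification is performed twice. All spins last 8 minutes at 4°C. The nuclei are then lysed for PCR with backbone primers and TIDE analysis.

Scores express relative activity at equal doses. Because validation is sparse, include a plasmid carrying an endogenous site with a proven guide. Its editing should fall somewhat below that of the chromosomal site in the same nuclei.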